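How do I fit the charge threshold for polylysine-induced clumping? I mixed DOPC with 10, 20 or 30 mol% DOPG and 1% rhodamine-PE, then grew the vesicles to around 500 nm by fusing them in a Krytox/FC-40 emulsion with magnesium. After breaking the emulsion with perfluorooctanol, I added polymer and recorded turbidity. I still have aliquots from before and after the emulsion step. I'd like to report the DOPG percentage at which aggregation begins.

Measure the DOPG content of your recovered vesicles before fitting anything. Your preparation keeps DOPG roughly three times as well as DOPC or the label, so your series could really be near 25, 43 and 56%. Fitting against the recipe would put the threshold much too low.

Send the paired aliquots for LC-MS with internal standards. For every lipid, calculate the standardized signal after processing divided by that before, and scale so DOPG equals 1. Call this r. Multiply each starting fraction by its r and rescale the products to total 100%. Those are the compositions to plot.

To fill in lower points, work backward: divide each desired fraction by r, then rescale. With r = 1/3 for DOPC and label, a true 10% needs about 3.6% DOPG going in. Vesicle yield may drop.

Treat my numbers as planning guesses. The one-third figure rests on a single formulation, and the reverse calculation hasn't been validated, so try mixes on either side and assay each product. Also avoid dosing lipid from a rhodamine calibration of the starting vesicles, which would understate DOPG about threefold.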